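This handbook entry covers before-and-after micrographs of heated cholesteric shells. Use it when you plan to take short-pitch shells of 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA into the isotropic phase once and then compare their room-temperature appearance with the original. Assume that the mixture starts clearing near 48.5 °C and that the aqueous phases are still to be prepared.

1. Prepare both aqueous phases from 99+% hydrolyzed PVA (85–124 kg/mol), dissolved hot at 5 wt%. This keeps the shells intact, whereas the usual 87–89% grade lets them burst within seconds of cooling back into the cholesteric phase.
2. Produce near 38 °C and anneal there for about 12 hours, so the shells start out well ordered.
3. Heat to 50 °C, slowing to 0.3 °C/min above 45 °C. Expect few or no focal conic domains, because high hydrolysis suppresses them.
4. Cool at 3 °C/min to 25 °C to restore the color, and photograph the now irregular texture.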